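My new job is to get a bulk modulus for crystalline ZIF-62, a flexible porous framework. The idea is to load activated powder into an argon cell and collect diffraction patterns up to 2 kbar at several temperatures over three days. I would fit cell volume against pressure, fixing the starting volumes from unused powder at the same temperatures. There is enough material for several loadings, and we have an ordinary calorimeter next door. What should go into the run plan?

Argon is small enough that it could enter these pores, so I can't assume it will only squeeze the crystals. The related ZIF-4(Zn) comes out of kilobar nitrogen calorimetry with its transition about 50 K higher and most of its signal gone, and long runs also produce a dense polymorph. The shift probably reflects gas left in the pores, or perhaps damage to the framework. ZIF-62 in argon might change too, in which case my fixed starting volumes would anchor the fit to another material.

I'll collect room-temperature diffraction and a wide ambient calorimetry scan before and after the complete program. New reflections, or any thermal peak that moves or shrinks, will mean separate datasets. I would then obtain K = −V(dp/dV) from pressurized points alone and report it for argon-exposed powder. For the empty framework, silicone oil AP 100 seems worth trying, with the same checks.

I'll reserve powder today, and admit the fresh volumes only if the recovered sample matches and they lie on the pressurized curves.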